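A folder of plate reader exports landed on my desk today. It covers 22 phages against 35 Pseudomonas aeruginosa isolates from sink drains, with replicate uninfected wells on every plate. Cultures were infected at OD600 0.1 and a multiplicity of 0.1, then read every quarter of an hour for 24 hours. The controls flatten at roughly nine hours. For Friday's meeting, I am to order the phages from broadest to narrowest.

Each of these curves is a running balance between growth, which adds turbidity, and lysis, which removes it. The control flattens when the medium can support no more growth. That time belongs to the bacterium and the broth, and a phage need not have shown its effect by then. Some infected cultures rise with the control and collapse hours later.

So I cannot simply use the usual virulence index, which would end at nine hours. I can picture a well that matches a roughly linear rise to OD 1, then falls to 0.1 between hours 11 and 14. At nine hours it has lost no area. By hour 24 it has lost about half. A phage doing that on most isolates would come last when it might deserve first place.

I will therefore integrate every well from 0 to 24 hours and divide each infected area by the mean control area for that isolate. I will provisionally call ratios under 0.8 hits, then compare controls with one another to make sure noise does not reach that far. The number of hits per phage gives Friday's order.

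Will I lose fast killers whose hosts grow back? Mostly I will not, since a long delay in growth still removes plenty of area. To keep their speed visible, I will also tabulate when each cumulative ratio first dips below 0.8.

I do not know that we have any late lysers, and the evidence for them is narrow. I will repeat the scoring at the plateau and plot every changed call to separate delayed collapse from rebound. Anything still declining against its control at the last reading calls for a longer pilot.

For follow-up, I will propose phages with complementary coverage, slow ones included. They need early sequencing to exclude temperate phages, and dilution plating from purified stocks, using 0.3% top agar before I reject a hit. I will make no claim about clinical efficacy.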